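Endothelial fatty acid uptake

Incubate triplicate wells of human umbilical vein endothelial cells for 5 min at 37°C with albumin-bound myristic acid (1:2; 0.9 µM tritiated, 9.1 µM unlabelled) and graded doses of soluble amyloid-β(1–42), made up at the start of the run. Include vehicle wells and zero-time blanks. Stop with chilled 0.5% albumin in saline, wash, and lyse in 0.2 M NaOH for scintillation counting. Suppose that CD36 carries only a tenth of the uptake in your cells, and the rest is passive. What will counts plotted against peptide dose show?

After subtraction of the zero-time blank, the counts are the sum of passive and CD36-mediated uptake. A peptide acting on CD36 can remove only the second component. If vehicle wells contain 10,000 counts per minute, about 9,000 come from passive entry, so half inhibition of CD36 gives 9,500 and complete inhibition gives 9,000.

Amyloid-β aggregates on standing, which might alter its potency. However, fresh preparation and a five-minute incubation leave little time for fibrils to form. Any change in potency would also only shift the dose at which CD36 is blocked, leaving the maximum loss by that route at one tenth. Aggregation therefore does not change the prediction.

That maximum is small beside the scatter of the assay. Differences in cell number, timing and washing commonly make replicate wells vary by roughly 5–10%, so triplicates will struggle to distinguish even complete inhibition from vehicle, and the intermediate doses will not support a reliable IC50. A lack of visible effect in these cells would not mean that the peptide fails to inhibit CD36.

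The plot will be nearly flat, with counts falling at most to about 90% of the vehicle value at the highest doses, a decline that may well be lost within the error bars.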